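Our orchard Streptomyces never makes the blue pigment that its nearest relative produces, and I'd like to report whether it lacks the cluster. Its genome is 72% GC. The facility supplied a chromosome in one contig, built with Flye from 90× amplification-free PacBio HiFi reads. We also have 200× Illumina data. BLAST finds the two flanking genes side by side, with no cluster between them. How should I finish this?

Your straightforward reading is sound, and you can proceed with the assembly you have.

False absences in GC-rich bacteria can arise when an assembler builds its graph from short reads and inherits their coverage gaps. Your chromosome came from HiFi reads through Flye, so no Illumina graph determined what it contains. There is no reason to rebuild it on that account.

Finish with the ordinary locus check. Align the region to the relative at the nucleotide level and note where the missing segment begins and ends. Then map your HiFi reads to the relative's genome. Assembly completeness varies from lab to lab, and this lets you verify your own result directly. You should see reads joining the two flanks and no coverage specific to the pigment genes. Coverage across those genes would instead mean that they are present somewhere in your sample.

If the reads agree with the assembly, report the cluster as absent. State the platform, depth and assembler, and show the flanking genes in a small alignment figure.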